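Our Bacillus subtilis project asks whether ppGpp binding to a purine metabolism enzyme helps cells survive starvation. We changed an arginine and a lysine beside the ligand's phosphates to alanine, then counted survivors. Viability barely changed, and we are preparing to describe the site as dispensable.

Both substitutions leave the guanine contacts untouched. Those contacts supply binding energy, and occupancy equals [ppGpp]/(Kd + [ppGpp]), so abundant ppGpp can fill a weakened site and preserve survival. Likewise, E. coli polymerase's traditional Site 1 allele spares base recognition and understates damage protection, whereas β′ K615A I619A D622A Q623A approaches ppGpp-null sensitivity.

Remove your enzyme's guanine hydrogen bonds and packing plus one backbone contact. Because this design is unproven here, confirm that the working enzyme loses ppGpp binding but retains catalysis, and then recount survivors.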